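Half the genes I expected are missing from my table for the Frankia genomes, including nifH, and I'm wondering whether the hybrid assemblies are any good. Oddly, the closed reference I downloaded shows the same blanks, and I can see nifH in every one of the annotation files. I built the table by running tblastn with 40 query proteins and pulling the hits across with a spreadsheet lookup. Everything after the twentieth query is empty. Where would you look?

Look at the spreadsheet lookup first. A clean cutoff after query 20 that also affects the closed reference points to how the table was built, and gives you no reason to doubt the assemblies.

Search the raw tblastn output for the nifH query name, or count the queries with hits using cut -f1 hits.tsv | sort -u | wc -l on tabular output. Then work through these causes.

1. If the later hits are there, the lookup range probably ends too early, or only part of the output was imported. Use whole-column references with exact matching, and remove any IFERROR wrapper that hides failures as blanks.
2. If the range is right, the later identifiers may not match. BLAST keeps only the header text before the first space, so compare query 21 in both places and check for stray whitespace.
3. If the raw output also stops at 20, the search was interrupted or the query file is incomplete. Check that grep -c "^>" queries.faa returns 40, inspect the join between records 20 and 21, and rerun while watching for errors.

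When you rebuild the table, filter on identity and query coverage as well as E-value, since weak hits to related proteins can look like presence. Use nifH in the reference as your positive control.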